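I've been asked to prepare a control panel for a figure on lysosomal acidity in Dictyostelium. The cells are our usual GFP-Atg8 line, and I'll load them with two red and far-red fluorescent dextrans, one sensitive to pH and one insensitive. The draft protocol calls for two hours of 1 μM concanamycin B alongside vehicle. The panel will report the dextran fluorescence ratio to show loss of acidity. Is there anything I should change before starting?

I should give the full two hours, because that is about how long 1 μM concanamycin B takes to clearly impair lysosomes in these amoebae, and impaired lysosomes are what this panel has to show.

The combination of drug and cell line does ring a bell. When GFP-Atg8 puncta are counted to estimate autophagic flux, the same exposure mildly changes the count in an atg1 knockout, even though that strain cannot build autophagosomes. For such a job I would pilot exposure times in wild type and a knockout with the same reporter, starting from a 1.5-hour compromise or from one hour of protease inhibitor cocktail at 2.5 times the recommended concentration.

My measurement, though, is a dextran ratio. I won't count puncta or infer flux, so nothing in the figure depends on attributing a response to autophagy. Shortening the treatment would only risk a less complete loss of acidity.

I'll load both dishes alike, treat for two hours with drug or vehicle, image with identical settings and compare the ratios as drafted.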